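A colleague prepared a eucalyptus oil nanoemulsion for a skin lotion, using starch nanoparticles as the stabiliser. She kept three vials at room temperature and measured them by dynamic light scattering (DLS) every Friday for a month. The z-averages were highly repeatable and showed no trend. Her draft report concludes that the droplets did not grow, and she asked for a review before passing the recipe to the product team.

The readings are careful, but the conclusion goes beyond them. Eucalyptus oil is slightly water-soluble and can undergo Ostwald ripening. In particle-stabilised nanoemulsions, a level z-average can accompany a widening distribution or a new population of droplets. This rests on a few copolymer systems and its cause is unsettled, so she should test her starch formulation as follows.

1. Reopen the DLS records and compare the first and last polydispersities. A clear increase is evidence of broadening.

2. Repeat the storage test using analytical centrifugation on fresh and weekly samples, with replicates. This is the essential addition, because it separates droplets by size before detection, whereas DLS sees them all at once. Try 1% v/v droplets, 2 mm cells and speeds stepped from 500 to 4000 rpm, checking that dilution does not dissolve much of the oil.

3. Calculate diameters as d = √[18ηv/(Δρa)]. Here η is the viscosity of the aqueous phase, v the creaming velocity, Δρ the density difference and a the centrifugal acceleration. Using the oil's density neglects the shell, so treat the sizes as relative. Starch is dense and this oil is only a little lighter than water, so first confirm that the droplets do cream.

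4. Plot the volume-weighted cumulative distributions together. Give the mean and standard deviation of each, and describe any coarse tail or second population. Pay closest attention to width, which may show ageing more clearly than the mean. Count a change only if it exceeds replicate scatter.

5. Search the aged samples for large droplets under an optical microscope.

6. Store a squalane version alongside. This far less soluble oil should change little at room temperature, so growth confined to the eucalyptus emulsion would point to ripening.

For now, her report should say that the z-average was constant within repeatability, that this measure can overlook ripening, and that the amount of coarsening has not been established.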